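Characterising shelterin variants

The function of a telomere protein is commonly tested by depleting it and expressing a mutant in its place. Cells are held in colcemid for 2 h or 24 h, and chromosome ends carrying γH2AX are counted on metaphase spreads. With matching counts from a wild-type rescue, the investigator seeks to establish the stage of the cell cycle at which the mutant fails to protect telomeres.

The mutated protein may itself set the assay's timing. Foci at 2 h represent interphase damage only if mitotic deprotection retains its lag of about four hours, which one TRF2 substitution can apparently shorten. For every allele, therefore, also score untreated interphase nuclei, confirming that depletion raises their foci and wild-type rescue suppresses them. Calculate mutant minus wild-type rescue within each assay. A nuclear excess means that early metaphase foci may be inherited. Normal nuclei with a 2 h excess indicate accelerated mitotic deprotection, although excluding a brief late-G2 defect requires staged cells.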